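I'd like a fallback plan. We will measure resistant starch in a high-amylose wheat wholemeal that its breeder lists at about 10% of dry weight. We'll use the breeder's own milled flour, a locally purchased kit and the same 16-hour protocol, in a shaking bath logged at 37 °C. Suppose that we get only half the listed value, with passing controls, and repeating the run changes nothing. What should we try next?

Many would suspect overgrinding, but you will be using the very flour that the breeder milled.

The two laboratories will, however, draw on different stocks of nominally the same material. A shared product name leaves room for hidden differences, which no amount of repetition from one stock exposes. Buyers of fucoidan, a seaweed polymer, can receive powders of quite different composition that still give believable molecular weights.

In your assay I'd suspect the pancreatic α-amylase, with passing controls offering similar false comfort. You could reject a good line because your enzyme leaves less starch undigested. One lot can yield half the wholemeal value of another while controls and purified starch hardly differ, and the factor changes from flour to flour, distorting ratios too.

Ask for some of the breeder's α-amylase lot. Test it against yours on identical flour over several runs, with all other reagents in common, and include starch purified from the same grain. Agreement on starch with disagreement on wholemeal would point to the flour matrix, though it wouldn't show which lot is accurate. In that event, report both flour values with their lots, and don't substitute the starch value.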